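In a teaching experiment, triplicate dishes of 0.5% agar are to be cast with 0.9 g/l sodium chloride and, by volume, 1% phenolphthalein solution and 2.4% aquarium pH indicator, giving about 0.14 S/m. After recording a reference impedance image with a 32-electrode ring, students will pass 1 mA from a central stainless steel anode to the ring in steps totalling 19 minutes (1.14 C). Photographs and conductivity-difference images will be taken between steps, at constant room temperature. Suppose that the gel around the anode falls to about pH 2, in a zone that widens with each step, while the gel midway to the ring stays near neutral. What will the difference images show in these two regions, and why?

Difference images respond to changes in ion concentration and mobility. The starting gel contains about 15 mM sodium chloride and conducts at 0.14 S/m. At pH 2, roughly 10 mM protons contribute about 0.35 S/m on their own, because they are around seven times as mobile as sodium ions.

Salt depletion could oppose this, since sodium migrates away from the anode and some chloride is oxidised. However, even losing the entire original conductivity would not cancel the proton contribution, and anions must remain to balance the acid. The steel also dissolves, diverting some charge from acid production, but the stated pH already allows for that.

The charge of 1.14 C corresponds to at most about 12 µmol of protons, enough to bring roughly 1 mL to pH 2. In a gel around 5 mm deep, that is a zone approaching 1 cm in radius, consistent with several millimetres of diffusion plus migration over 19 minutes.

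The indicators also change charge with pH, but typical stocks at these dilutions give only a few tenths of a millimolar of slow-moving dye. Their contribution is roughly a hundredth of the acid's, and their initial effect is included in the reference.

The images should therefore show a widening region of increased conductivity around the anode, caused mainly by mobile protons. The true local value should be roughly three times baseline, although reconstruction will blur and understate it. The neutral gel midway should show little or no change, because ions pass through it without appreciably altering its composition.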